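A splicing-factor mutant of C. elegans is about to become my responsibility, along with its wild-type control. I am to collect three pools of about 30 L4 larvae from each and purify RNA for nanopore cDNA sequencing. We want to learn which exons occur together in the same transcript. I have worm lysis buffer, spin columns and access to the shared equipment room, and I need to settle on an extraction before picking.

Linking distant exons requires unbroken molecules, so integrity has to drive my choice. That rules out the tempting shortcut of heating the larvae in our detergent and proteinase K buffer before shearing them. It gives degraded RNA, around 5 on the ten-point RNA Quality Number (RQN) scale. Worse, I would recover a normal amount and see nothing wrong in the concentration.

Undigested worms, kept cold in RNAlater and milled, give an RQN near 10. I therefore need dry ice and the TissueLyser LT. Each pool goes, in 30 µL of RNAlater, into a precooled 2 mL tube with a 5 mm steel bead. After 15 minutes on dry ice and 2 on the bench, it gets 600 µL of RLT and 4 minutes of milling at 50 Hz. Then I spin for 3 minutes at 16,873 × g, mix the supernatant with one volume of 70% ethanol, and run an RNeasy Mini column, eluting in 30 µL of water.

I will book the mill and extract all six pools this way.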